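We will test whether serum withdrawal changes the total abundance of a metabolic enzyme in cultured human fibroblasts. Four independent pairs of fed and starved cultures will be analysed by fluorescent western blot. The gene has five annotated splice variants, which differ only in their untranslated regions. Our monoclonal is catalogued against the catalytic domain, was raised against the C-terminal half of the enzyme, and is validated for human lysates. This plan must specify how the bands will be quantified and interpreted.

We will use the monoclonal as catalogued and interpret its specific band as total enzyme. A domain label can conceal selective recognition when an immunogen extends into a tail that differs among splice isoforms. Here, all five transcripts encode one protein sequence, so a change in their proportions cannot change which sequence the antibody encounters. Testing isoforms separately is unnecessary.

A dilution series of pooled lysate will establish the linear range. Each fed and starved pair will then be run on the same gel at equal loads within that range. Saturated images will be reacquired at a lower setting.

For each lane, we will subtract local background from the enzyme band and divide by the total-protein stain. We will calculate the log2 ratio of starved to fed signal for each pair, then report the mean of the four ratios with its 95% t-based confidence interval. Repeat blots will be averaged within their pair.

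If the interval excludes zero, we will conclude that serum withdrawal changes total enzyme abundance.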